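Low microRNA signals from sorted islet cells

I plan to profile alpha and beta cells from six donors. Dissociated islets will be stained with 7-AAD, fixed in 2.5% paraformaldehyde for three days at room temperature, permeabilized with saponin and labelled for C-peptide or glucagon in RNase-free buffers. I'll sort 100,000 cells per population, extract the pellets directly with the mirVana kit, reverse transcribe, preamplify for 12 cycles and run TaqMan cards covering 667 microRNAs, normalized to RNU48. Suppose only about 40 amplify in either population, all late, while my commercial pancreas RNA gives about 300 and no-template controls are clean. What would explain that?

I picture a microRNA in one of these cells, held inside an Argonaute protein. During dissociation it is well protected, and an hour or two of stress is unlikely to erase most of the repertoire. Then formaldehyde arrives. Within minutes its bases begin acquiring adducts, and over three days at room temperature it becomes extensively crosslinked into the surrounding protein.

Could it escape through saponin pores or be degraded during staining? Some loss is possible, but it is now tethered and the buffers are RNase-free, so it probably reaches the collection tube. Could there simply be too few cells? At roughly 5–10 pg each, 100,000 cells should contain 0.5–1 µg of RNA, ample for preamplified cards.

Next it meets mirVana lysis buffer and acid phenol-chloroform. These denature proteins but do not undo covalent crosslinks. The microRNA follows its protein into the debris or interphase and is discarded. The little that reaches the aqueous phase may still carry adducts that hinder reverse transcription. RNU48 suffers too, so normalization cannot rescue the profile. The commercial RNA skipped your fixation and extraction, so it validates only the downstream steps.

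I would read the 40 late signals as the most abundant survivors of failed recovery from crosslinked cells. I would shorten fixation to roughly 15–30 minutes and use proteinase K digestion followed by controlled heating, as in an FFPE kit that retains small RNAs. Before using the six donors, I would split one preparation into unfixed, fixed and fixed-then-digested aliquots and compare miR-375 and RNU48, expecting digestion to bring both up several cycles earlier than direct extraction of fixed cells.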